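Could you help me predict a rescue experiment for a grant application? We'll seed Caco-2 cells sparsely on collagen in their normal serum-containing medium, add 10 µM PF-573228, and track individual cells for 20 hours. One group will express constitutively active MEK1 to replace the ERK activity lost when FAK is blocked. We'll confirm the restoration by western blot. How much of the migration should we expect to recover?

There may be no lost ERK activity to replace. In subconfluent Caco-2 cells in serum, that dose raises phospho-ERK, to around double after a day. Active MEK1 could then be adding to an elevated signal, and any extra movement wouldn't demonstrate restoration. The response isn't the same across labs and systems, so settle its direction before promising a rescue.

Start with a pilot under your exact tracking conditions. Collect drug and vehicle samples at one hour and 20 hours, and blot FAK-pY397, total FAK, phospho-ERK and total ERK. Use the fall in pY397 to confirm inhibition, and resolve any failure there first.

If phospho-ERK falls as well, go ahead with MEK1. If it holds steady, you have no demonstrated deficit to rescue. If it rises, use a dose series and FAK knockdown or an unrelated inhibitor to ask whether the increase comes from inhibiting FAK.

In the application, make the pilot your first experiment and commit to the rescue only if it shows a decrease.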